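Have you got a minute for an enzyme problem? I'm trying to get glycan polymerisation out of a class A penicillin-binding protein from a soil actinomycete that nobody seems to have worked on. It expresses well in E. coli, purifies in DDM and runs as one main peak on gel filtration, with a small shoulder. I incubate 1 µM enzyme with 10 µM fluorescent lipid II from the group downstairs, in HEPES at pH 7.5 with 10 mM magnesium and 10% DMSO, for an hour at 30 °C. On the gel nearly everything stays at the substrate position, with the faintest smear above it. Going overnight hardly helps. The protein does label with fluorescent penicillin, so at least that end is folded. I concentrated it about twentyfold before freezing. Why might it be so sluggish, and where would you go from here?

I'd suspect excess DDM first. It often concentrates with the protein, and the extra micelles separate enzyme from lipid II.

1. Exchange the detergent on affinity resin, or use unconcentrated peak fractions, aiming for about 0.02% DDM in the assay. Try 10, 20 and 30% DMSO alongside.
2. Fully labelled lipid II can polymerise poorly, so try one part labelled to four or more unlabelled. Ask which stem it has, since your enzyme may prefer amidated or LL-DAP forms to lysine.
3. The conditions may be wrong, so compare calcium and manganese with magnesium at pH 6 to 8.5.

The quickest test is to borrow E. coli PBP1b and run it with and without your boiled prep. Inhibition implicates detergent, while failure in both implicates the substrate. If nothing helps, confirm the catalytic glutamate is conserved and try proteoliposomes.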